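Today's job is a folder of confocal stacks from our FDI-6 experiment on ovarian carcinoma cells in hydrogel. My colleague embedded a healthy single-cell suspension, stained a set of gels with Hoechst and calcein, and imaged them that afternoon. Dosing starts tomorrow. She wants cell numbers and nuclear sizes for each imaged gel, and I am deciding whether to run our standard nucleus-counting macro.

A nuclear count equals a cell count when each cell shows one nucleus. Drugs such as FDI-6 can break that relationship by fragmenting nuclei or leaving them invisible with Hoechst, and then I would have to count calcein bodies. But these images were taken before any dosing, so the drug cannot have affected them. I will run the macro as usual: threshold Hoechst against background, split touching nuclei, and export counts and sizes per gel. After a routine look at the outlines, I can send her the table.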